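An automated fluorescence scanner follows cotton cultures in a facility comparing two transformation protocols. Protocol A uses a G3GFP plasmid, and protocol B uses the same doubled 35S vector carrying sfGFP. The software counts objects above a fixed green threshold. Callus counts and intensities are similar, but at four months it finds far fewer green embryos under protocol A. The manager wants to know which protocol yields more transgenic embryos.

**1. Can the manager conclude that B is better?**

No, because protocol and reporter changed together. G3GFP can match sfGFP in cotton callus and then become pale during somatic embryogenesis. The scanner may therefore be missing transgenic embryos in A. A threshold that works for callus needs fresh validation after differentiation.

**2. Could low promoter activity in embryos explain the gap?**

General inactivity cannot, since the bright embryos in B use the same promoter. Weak 35S activity in early zygotic embryos is a poor guide to these somatic embryos. The variant is the first suspect, although the mechanism of its fading is unknown and insertion effects remain possible.

**3. What should the facility do?**

It should test uncounted embryos by PCR and western blot, then regenerate several independent lines of each reporter under one protocol. With scanner settings fixed, calculate (G3GFP signal − empty-vector signal) / (sfGFP signal − empty-vector signal) for callus and stage-matched embryos. A drop across lines supports a reporter effect. To rank the protocols, use sfGFP in both arms, or Clover in both.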